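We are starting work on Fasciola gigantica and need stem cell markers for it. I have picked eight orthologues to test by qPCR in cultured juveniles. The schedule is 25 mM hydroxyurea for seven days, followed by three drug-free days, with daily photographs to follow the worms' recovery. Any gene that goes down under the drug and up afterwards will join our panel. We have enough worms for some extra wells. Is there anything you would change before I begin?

Drop the requirement that genes rise again unless you can show that cell division restarts. In juvenile F. hepatica, this regimen can leave EdU-positive nuclei at roughly a seventh of control numbers three days after washout, even though growth has resumed. Your photographs could therefore suggest recovery while true neoblast transcripts remain low. That expectation rests on limited cell-count evidence and may not carry over to your species, so use the extra wells to check.

Replace the drug daily, since it is unstable in solution. On days 7 and 10, collect treated and untreated worms for RNA, and fix others after a final 24-hour EdU pulse. Measure nanos and argonaute beside your eight genes, and divide every readout by its same-age control.

If EdU and the markers stay low, keep the genes that fell and stayed low with them. If proliferation returns, expect good candidates to return too. For a deliberate rebound test, first try lower doses, shorter exposures and longer washouts until labelling demonstrably recovers. Confirm your choices by in situ co-localisation.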